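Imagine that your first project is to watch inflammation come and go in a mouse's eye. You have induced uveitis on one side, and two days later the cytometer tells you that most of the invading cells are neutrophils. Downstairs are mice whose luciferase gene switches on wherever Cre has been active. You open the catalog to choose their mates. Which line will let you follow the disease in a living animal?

Choose LysM-Cre, although it labels myeloid cells broadly. The more specific-sounding S100A8-Cre can leave the two eyes indistinguishable, perhaps because glowing skin drowns out the infiltrate. What you need from a driver is contrast in the intact mouse.

Background is bright and changes between sessions, so each time, take inflamed eye flux minus fellow eye flux and divide by flux from the fur atop the head. Evidence for this choice is slim, so check in a few animals that your value exceeds baseline and shams and follows cytometry.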